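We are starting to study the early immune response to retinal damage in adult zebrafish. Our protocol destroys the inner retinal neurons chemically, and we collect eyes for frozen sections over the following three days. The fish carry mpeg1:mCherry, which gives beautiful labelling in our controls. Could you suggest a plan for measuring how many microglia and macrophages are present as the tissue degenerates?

Use L-plastin immunostaining to define the cells. Your controls hide a problem: the reporter covers essentially all their leukocytes, yet misses many macrophage-like cells in freshly damaged retina.

Tally every intact DAPI nucleus surrounded by L-plastin, whether or not mCherry is present, per 100 µm of retina. Requiring both labels would lose the same cells again.

Because L-plastin marks leukocytes broadly, run Mpx and H&E on adjoining sections at each collection time. Sparse neutrophils and predominantly macrophage morphology justify calling the total microglia plus macrophages. Failing that, subtract neutrophils or report leukocytes.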